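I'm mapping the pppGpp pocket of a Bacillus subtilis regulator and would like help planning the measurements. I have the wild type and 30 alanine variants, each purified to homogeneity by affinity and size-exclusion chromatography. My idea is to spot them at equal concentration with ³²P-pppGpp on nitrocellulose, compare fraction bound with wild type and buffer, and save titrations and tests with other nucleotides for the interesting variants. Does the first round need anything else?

Your plan is sound. An additional full pass with unlabeled GTP is useful when searching crude lysates, where other GTP-binding proteins capture pppGpp and can push a selective binder below a plate-wide cutoff. Your samples each contain one purified protein, so that background is absent. Go ahead without competitor in the first round.

1. Titrate the wild type and choose a protein concentration near its Kd, with probe well below that. Saturating protein would conceal moderate losses of affinity.
2. Assay every variant in replicate, with wild type and buffer on each membrane. Incubate for 10 minutes at room temperature and spot about 2 µL.
3. Subtract the free probe's contribution from the central signal, using the outer ring's signal per area times the central area. Divide by total signal and compare with wild type.
4. Measure full curves for altered variants and check their folding, since an unfolded protein also loses binding.

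Then use unlabeled nucleotides on selected variants, as you proposed, to see whether their preferences have changed.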